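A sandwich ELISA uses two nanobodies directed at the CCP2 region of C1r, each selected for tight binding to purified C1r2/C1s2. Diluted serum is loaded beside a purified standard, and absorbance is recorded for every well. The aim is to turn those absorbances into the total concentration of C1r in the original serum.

Signal requires both nanobodies to bind, so apparent concentration is roughly f × total concentration, where f is the fraction with both epitopes accessible. In serum, nearly all C1r belongs to assembled C1, which probably covers them, so f can approach zero. Affinity for tetramer lacking C1q cannot establish f. Detection can also fail at 1:100, whatever equilibrium calculations predict. Raising f therefore means removing the calcium that holds C1 together: prepare samples and standards with 5 mM EDTA and no added calcium. Masking remains an inference, so check that EDTA boosts serum signal while leaving purified C1r unchanged.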